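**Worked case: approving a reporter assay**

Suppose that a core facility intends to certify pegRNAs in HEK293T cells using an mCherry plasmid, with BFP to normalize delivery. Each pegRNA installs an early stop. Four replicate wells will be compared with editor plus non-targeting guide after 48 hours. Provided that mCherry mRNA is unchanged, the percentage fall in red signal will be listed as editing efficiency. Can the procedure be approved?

Test and reference differ in two respects: whether the apparatus is deployed at its site, and whether it performs its special task. If deployment has a cost, the task receives the credit. Fly physiologists face this when a genetic driver, used to express a transgene in muscle, itself weakens responses to single transmitter packets. Only driver-only animals separate the two contributions.

The facility's driver is the guided nickase, and its transgene is the stop. Certificates would tend to overstate efficiency, and a pegRNA that writes nothing could appear modestly active.

The particular fact to know is that nickase targeting alone can reduce reporter protein while mRNA remains steady. Its mechanism is unknown, and neither the transcript check nor BFP can be relied on to remove it. Before approval, give every pegRNA a matched transfection with Cas9 H840A lacking reverse transcriptase. Report background as one minus the ratio of that group's normalized signal to the non-targeting signal, since no universal correction exists. Harvest DNA at the same time, deep-sequence the amplicon, and certify the percentage of aligned reads containing precisely the intended edit.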